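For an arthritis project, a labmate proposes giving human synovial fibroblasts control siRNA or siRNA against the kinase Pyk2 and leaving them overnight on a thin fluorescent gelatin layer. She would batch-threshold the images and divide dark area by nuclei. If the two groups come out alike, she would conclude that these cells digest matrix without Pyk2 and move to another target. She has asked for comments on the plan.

Equal scores would not yet justify dropping Pyk2. In some primary human glioblastoma lines, this knockdown makes cells pull, fold and tear gelatin, and thresholding reads the gaps as digestion. Should synovial fibroblasts turn out to share that behaviour, tears could disguise reduced digestion. She should inspect raw images from both groups for crisp gaps bordered by bright folds. If any appear, she should outline them blind and compare scores with and without those regions and their nuclei. If she cannot separate tearing from digestion, she should draw no conclusion about degradation and keep Pyk2 on her list.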